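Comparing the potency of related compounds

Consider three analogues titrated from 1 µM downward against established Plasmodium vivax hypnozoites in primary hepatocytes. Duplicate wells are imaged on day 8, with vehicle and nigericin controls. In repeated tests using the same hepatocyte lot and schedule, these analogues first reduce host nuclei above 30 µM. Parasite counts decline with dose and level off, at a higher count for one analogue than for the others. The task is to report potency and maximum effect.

Before fitting such curves, compare the tested range with the concentrations that harm the host. Hypnozoites remain countable until they are cleared, and injured hepatocytes appear to clear them poorly. When a titration extends into toxicity, counts can therefore rebound. Points showing both toxicity and rebound are then left out of the fit, and a compound tested only at a toxic dose is retested lower.

In this example, the highest dose is at least thirtyfold below the onset of nuclei loss in the same cells. Host injury is not limiting clearance, and the ordinary analysis applies.

Convert each count to inhibition using 100 × (vehicle − test)/(vehicle − nigericin). Fit a sigmoid against log concentration with all doses included, allowing the upper plateau to vary. Report the EC50 and plateau for each analogue, with their uncertainty, and note that CC20, the concentration causing 20% nuclei loss, lies above the tested range.

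The analogue that levels off at a higher count has a smaller maximum effect at day 8. Report it that way, without trimming points or adding rescue dilutions.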